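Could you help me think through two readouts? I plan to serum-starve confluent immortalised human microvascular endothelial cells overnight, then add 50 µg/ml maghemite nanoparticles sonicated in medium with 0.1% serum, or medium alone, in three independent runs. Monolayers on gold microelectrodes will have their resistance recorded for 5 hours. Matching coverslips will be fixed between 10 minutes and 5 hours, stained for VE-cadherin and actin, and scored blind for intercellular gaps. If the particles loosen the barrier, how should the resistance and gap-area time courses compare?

At low measuring frequencies, current from the electrodes passes mainly beneath and between the cells, so resistance depends strongly on how tightly the junctions are sealed. Staining shows the same junctions, but only reveals openings large enough to resolve by light microscopy, roughly a few tenths of a micrometre or more.

Dying cells would also leave holes and lower resistance, so it is reasonable to ask whether the dose is simply toxic. That would require appreciable cell death or detachment within 5 hours. Maghemite has low acute toxicity, and 50 µg/ml for this long is a moderate exposure, even in low serum. Your controls share the starvation, and substantial cell loss would be obvious on the coverslips you are already scoring. It is unlikely to explain a change here.

If the particles loosen the barrier, the two time courses should be roughly mirror images. Resistance should fall relative to medium alone as gap area rises, with continuous VE-cadherin borders becoming interrupted and actin typically shifting from a cortical rim towards stress fibres. The resistance drop may come slightly earlier, because junctions leak before gaps become visible, and it will not be proportional to gap area, since the first small openings carry considerable current. The lowest resistance should approximately coincide with the greatest gap area, and any recovery should accompany gap closure. Normalise each well to its pretreatment baseline and compare with controls at matching times.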